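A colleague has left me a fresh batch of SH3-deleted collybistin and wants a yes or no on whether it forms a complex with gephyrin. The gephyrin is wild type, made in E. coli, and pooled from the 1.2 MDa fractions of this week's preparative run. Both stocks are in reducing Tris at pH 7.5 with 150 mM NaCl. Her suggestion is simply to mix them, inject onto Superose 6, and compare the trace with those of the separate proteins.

The 1.2 MDa elution position tells me that this gephyrin consists of higher oligomers. Plain mixing fails when the stock is isolated trimers, probably because their E domains do not readily dimerize. Those need brain lipids before they will hold on to SH3-deleted collybistin through a column. Higher oligomers assemble in buffer alone, so her plan suits the material I have. Lipid could raise the yield, but she only needs a yes or no.

I will combine the proteins at about 17 µM each, give them half an hour on ice, centrifuge, and load the supernatant with the storage buffer as running buffer. Each protein also gets its own run at the same concentration. That shows me how much of either reaches the void without a partner.

If the mixture gives a larger void peak, with both proteins on the gel and less collybistin in the late fractions near 60 kDa, I will tell her that the batch assembles. I will leave out any estimate of subunit numbers, because the column cannot size what it excludes.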